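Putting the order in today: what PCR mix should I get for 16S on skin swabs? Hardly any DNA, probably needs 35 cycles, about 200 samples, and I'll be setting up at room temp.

I'd order AccuPrime Taq High Fidelity from Invitrogen. It can be set up at room temperature, and AccuPrime tends to make few chimeras, which build up by 35 cycles and often escape filtering. Get about 500 reactions' worth at 25 µl, ideally from one lot, to cover 200 samples plus controls and repeats. Double that for duplicate PCRs, and allow extra if indexing is a separate reaction.

There are several alternatives:

- KAPA HiFi HotStart also keeps chimeras low, but can give poor yields and primer dimers.
- Platinum II Hot-Start is sensitive and tolerates inhibitors, but check its chimera rate.
- Q5 Hot Start makes fewer base errors, but denoising removes most of those anyway, and it can make more chimeras. It allows room temperature setup, but needs its own annealing temperature and won't work well with inosine-containing primers.
- A mix certified low in bacterial DNA, such as Molzym's, is worth the cost if reagent background has already swamped your samples. Confirm that the version you choose is hot start.

Start with 25 µl reactions containing 5 µl of extract and 0.2 µM of each primer. With AccuPrime, use 94°C for 2 minutes, then 35 cycles of 94°C for 15 seconds, annealing for 15 seconds and 68°C for 60 seconds. Try a 52 to 60°C annealing gradient with degenerate primers. Test a few spare swabs at 30, 32 and 35 cycles, and use the lowest number that gives enough product.

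If you are ordering primers too, V1 to V3 is a good choice for skin, because standard V4 primers largely miss Cutibacterium and resolve staphylococci poorly. It needs 2 × 300 reads.

Add certified DNA-free water, filter tips, cleanup beads and a mock community to the order. At 35 cycles, contamination will matter more than the choice of enzyme, so sequence unused swabs, extraction blanks and a no-template control from each plate, even if they show no band. Dilute the mock to match your samples and check its reads for chimeras against the known sequences, since rates vary with formulation, primers and cycling. Aliquot the reagents on arrival, away from anywhere PCR products are handled.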